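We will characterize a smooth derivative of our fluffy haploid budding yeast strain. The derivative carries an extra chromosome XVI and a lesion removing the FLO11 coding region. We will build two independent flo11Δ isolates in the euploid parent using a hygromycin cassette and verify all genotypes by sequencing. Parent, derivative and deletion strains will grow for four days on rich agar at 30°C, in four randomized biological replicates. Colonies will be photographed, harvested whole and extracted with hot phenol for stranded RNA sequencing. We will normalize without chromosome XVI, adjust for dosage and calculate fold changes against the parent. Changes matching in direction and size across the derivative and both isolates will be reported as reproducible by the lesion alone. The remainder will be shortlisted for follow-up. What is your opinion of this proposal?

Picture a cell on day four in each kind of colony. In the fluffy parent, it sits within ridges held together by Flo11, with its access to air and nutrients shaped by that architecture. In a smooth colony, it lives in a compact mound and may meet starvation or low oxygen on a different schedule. That picture does not tell us how much expression actually depends on shape. The effect could be small, and losing Flo11 could alter genes for reasons unrelated to architecture. Does our conclusion require us to tell these routes apart? It would if we called the shared changes consequences of smoothness, because flo11Δ removes the protein and the structure together.

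However, the derivative itself has lost the FLO11 coding region, and we will report only what that lesion can reproduce alone. The euploid deletions carry the same loss without the extra chromosome, so every consequence of that loss legitimately counts. Agreement between two sequenced isolates makes a stray mutation unlikely, and normalizing without chromosome XVI keeps its dosage from shifting the baseline. Unmatched changes go on a shortlist with their cause left open.

We should go ahead as planned, with four replicates of each strain and the proposed wording.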